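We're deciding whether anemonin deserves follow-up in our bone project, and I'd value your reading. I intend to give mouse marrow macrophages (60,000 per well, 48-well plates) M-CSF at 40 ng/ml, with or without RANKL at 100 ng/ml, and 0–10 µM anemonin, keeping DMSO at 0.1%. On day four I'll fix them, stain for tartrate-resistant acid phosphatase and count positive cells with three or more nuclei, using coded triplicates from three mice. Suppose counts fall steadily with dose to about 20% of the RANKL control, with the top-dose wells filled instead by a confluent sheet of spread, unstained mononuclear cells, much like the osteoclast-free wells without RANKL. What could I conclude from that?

You could conclude that anemonin inhibits RANKL-driven osteoclast formation in these cultures in a dose-dependent way, by about 80% at the top dose, and that it deserves follow-up.

The obvious alternative for a falling count is that the compound kills the precursors, but your top-dose wells answer that. Toxicity severe enough to remove four-fifths of the osteoclasts should leave sparse wells with rounded cells and debris. You would instead have a confluent, spread monolayer resembling the wells without RANKL, so plenty of precursors remain, in close enough contact to fuse. A small effect on proliferation could not reasonably account for the loss.

The lack of staining is also informative. If only fusion were blocked, you would expect many phosphatase-positive mononuclear cells, so unstained cells point to an earlier block in differentiation. Matched DMSO, coded counting and three mice make solvent effects or scoring bias unlikely. The natural next steps are to measure NFATc1 and cathepsin K induction and to test resorption on bone slices.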